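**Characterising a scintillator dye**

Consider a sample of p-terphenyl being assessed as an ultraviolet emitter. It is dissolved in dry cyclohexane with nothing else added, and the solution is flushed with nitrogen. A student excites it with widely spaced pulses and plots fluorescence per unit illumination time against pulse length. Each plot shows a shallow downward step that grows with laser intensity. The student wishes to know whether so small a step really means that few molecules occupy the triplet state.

A shallow step can mislead if another process brightens the sample over the same interval. Tryptophan in unbuffered aqueous acid behaves this way, probably because light drives it into a brighter protonation form that persists for microseconds. The cure there is to hasten proton transfer with about 40 mM HEPES or Tris. In the present case, the solvent is dry cyclohexane and neither it nor the dye has exchangeable protons. The step can be taken at face value as a small triplet population.

Proceed with the conventional model, in which fluorescence during a pulse relaxes exponentially to a plateau. Average that function over the pulse length, and fit the fractional depth A and rate r at every intensity. These obey A = b/(b + kt) and r = b + kt, where b describes entry into the triplet and kt describes its decay. Keep kt common to all plots. Below saturation, dividing b by the product of the excitation rate and the dye's own fluorescence lifetime gives the intersystem crossing rate.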